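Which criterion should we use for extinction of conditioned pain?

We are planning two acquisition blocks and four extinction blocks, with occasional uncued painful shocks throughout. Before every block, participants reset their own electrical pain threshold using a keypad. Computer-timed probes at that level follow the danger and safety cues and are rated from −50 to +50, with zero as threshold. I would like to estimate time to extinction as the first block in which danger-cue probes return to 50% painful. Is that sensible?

That criterion may never be met, even after the learning has gone. A level chosen by keypad tends to hurt more when the computer imposes it, so both cues can stay well above 50%. Resetting it every block repeats the bias. People may even choose ever higher currents, apparently habituating, while their ratings go up.

Define extinction by the decline in each person's danger-minus-safety difference in proportion painful, using identical probes for both cues.

You also need to keep that difference away from the ceiling. Have participants set five pulses to −5 or less with a neutral cue, then use that current for one-pulse painless shocks, seven-pulse painful shocks and probes of three pulses at most. This sounds generous, yet most probes may still hurt. Try out the full schedule and look for a cue average near 50%. If it is high, two pulses or a −10 target are reasonable but unproven options. Check again, including whether the long train still hurts.

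Finally, plot current and mean rating beside your extinction curve. If both increase, suspect that participants are overcorrecting.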